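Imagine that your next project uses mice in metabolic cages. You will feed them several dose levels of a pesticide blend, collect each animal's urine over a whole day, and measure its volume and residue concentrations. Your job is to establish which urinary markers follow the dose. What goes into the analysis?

Analyse concentration first, and make amount earn its place beside it. In uniformly housed rats, multiplying by volume barely helps most polar pesticide metabolites and reportedly hurts the other analytes. For mice, that is a reason to test.

Does volume change with dose? Then report both. If it doesn't, regress log concentration on log volume after removing each dose group's means. A slope clearly under −0.5 tells you that converting trims log-scale scatter. So run both versions in your mice, and adopt amount for the markers where it plainly wins.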